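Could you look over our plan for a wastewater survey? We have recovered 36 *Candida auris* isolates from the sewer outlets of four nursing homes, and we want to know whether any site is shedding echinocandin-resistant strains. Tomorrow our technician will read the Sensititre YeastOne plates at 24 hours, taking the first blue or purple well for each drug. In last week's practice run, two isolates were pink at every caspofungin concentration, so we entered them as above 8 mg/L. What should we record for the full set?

Hold those two entries. The dye responds to metabolism, so inhibited wild-type cells can keep a whole caspofungin row pink. *FKS1* mutants look the same by color, and you could wrongly label a home as a source of resistance.

1. Wherever caspofungin changes color, record the first purple or blue well and disregard any pink above it.
2. Wherever it stays pink throughout, examine the well bottoms with a magnifying mirror. The MIC is the lowest concentration with about 50% less growth than the drug-free well. Enter above 8 mg/L only if none qualifies, and note that you read growth.
3. Read micafungin and anidulafungin by color, since growth reading can make resistant isolates look susceptible.
4. Send any isolate above 0.25 mg/L for either of those drugs for *FKS1* sequencing. Caspofungin alone should never classify a site.

Retest the practice isolates this way. The approach is off-label and has limited support, so check it on your wastewater isolates with two blinded readers, reference microdilution and sequenced controls.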